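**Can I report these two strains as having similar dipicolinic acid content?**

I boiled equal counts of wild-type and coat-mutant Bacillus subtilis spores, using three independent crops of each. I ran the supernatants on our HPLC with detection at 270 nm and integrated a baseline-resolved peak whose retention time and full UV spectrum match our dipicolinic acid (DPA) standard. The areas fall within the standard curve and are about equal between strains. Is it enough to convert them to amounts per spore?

**Best answer:** Yes. Equal signals at 270 nm can mislead when you read a whole extract in a cuvette, because proteins and nucleotides can make up for absent DPA. That is when you need unboiled partners and terbium confirmation. Your column has already separated DPA from that material, and the spectrum supports the peak's identity. Convert each area to concentration using your standards, multiply by extract volume and any dilution factor, and divide by spore count. Report the similar contents along with the variation between crops.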